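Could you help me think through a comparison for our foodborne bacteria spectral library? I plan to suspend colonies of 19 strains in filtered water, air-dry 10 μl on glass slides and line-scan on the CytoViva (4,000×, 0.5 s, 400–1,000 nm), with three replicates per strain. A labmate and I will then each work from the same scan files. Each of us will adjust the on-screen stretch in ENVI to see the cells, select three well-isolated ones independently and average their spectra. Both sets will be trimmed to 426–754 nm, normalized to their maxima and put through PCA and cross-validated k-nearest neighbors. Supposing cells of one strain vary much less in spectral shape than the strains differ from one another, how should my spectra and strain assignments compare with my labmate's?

I start by asking what differs between my analysis and my labmate's. The slides, illumination, focus and detector response are identical because we share the scan files, which leaves the screen stretch and the cells we pick.

Could the stretch alter the spectra? In ENVI it only maps stored values to display brightness, and spectra extracted from a region of interest come from the underlying cube. To be affected, I would have to export a stretched image and analyze that, or apply a transformation to the data, and neither is in my plan.

The stretch could still steer my eye toward brighter cells or tighter outlines. Normalizing to the maximum removes a simple brightness difference, but wouldn't cancel clipped peaks or a larger share of background in dim edge pixels. To change an assignment, those effects would have to approach the spectral gap between strains. With well-isolated cells, three averaged per scan, the noisy ends trimmed and little variation within strains, I expect them to be much smaller.

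I also wonder about errors that cancel between us without cancelling between strains. Lamp drift or residue on one slide would enter both datasets, so we could agree on a feature that isn't biological. That leaves this comparison intact, although it means our agreement tests cell selection and says little about performance on a new day's slides.

So I expect our normalized spectra to nearly overlap, with differences on the scale of the small variation within a strain, and our strain assignments to be the same or almost the same. The PCA plots should show matching clusters, possibly with flipped or slightly rotated axes. Cross-validated accuracy should be similar, with any disagreements falling among the most similar strains. We can each use whatever display stretch shows the cells best.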